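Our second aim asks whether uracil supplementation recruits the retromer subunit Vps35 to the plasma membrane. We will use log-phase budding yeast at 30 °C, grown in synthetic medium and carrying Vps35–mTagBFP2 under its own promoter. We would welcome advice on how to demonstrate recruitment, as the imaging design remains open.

This aim equates a labelled protein with the native one, yet labels can give their carriers new properties. A dye, for example, can inexplicably turn a soluble peptide into an insoluble one.

The corresponding risk for Vps35 is a new apparent location. For unknown reasons, many mTagBFP2 fusions outline the yeast plasma membrane in some experiments only, which could be misread as recruitment by uracil.

Such an artifact passes both untagged and membrane-marker controls, so the design needs another fluorescent protein. I recommend an otherwise identical GFP fusion, imaged alongside the blue one, with and without uracil, on at least three days. Score rings for each day separately, and claim recruitment only if it reproducibly follows treatment with GFP too.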